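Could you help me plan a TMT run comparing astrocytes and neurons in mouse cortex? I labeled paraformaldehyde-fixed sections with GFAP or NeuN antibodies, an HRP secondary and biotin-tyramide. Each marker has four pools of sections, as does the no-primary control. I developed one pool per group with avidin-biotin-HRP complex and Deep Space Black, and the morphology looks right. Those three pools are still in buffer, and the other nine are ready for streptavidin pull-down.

Plan for twelve samples, because the three black pools are replicates too. Hot SDS probably unfolds the avidin covering their biotin, so leaving them out sacrifices precision needlessly.

Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. Clarify, equalize protein, reduce, alkylate and dilute to 2% SDS for capture. Give each digest a randomized channel.

Evidence for this is limited, so confirm by PCA and a clustered heatmap that stained pools join their own groups. If they shift consistently beyond replicate scatter, model staining or exclude them.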